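When two mechanisms can each produce an outcome, losing one may change nothing visible. Helicobacter pylori swims away from a tiny source of acid using more than one receptor. Delete one and the cells still escape; delete the right pair and they stop. Normal behaviour thus shows only that at least one sensor works, a limit shared by any system with a backup.

**Worked case.**

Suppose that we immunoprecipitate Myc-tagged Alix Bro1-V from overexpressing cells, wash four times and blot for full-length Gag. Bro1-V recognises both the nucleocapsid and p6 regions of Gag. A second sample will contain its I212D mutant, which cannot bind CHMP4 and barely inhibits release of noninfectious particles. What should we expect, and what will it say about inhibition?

The two Gag regions correspond to the receptors, and recovery on beads corresponds to escape. Expect Gag in both lanes, since the p6 contact lies in the V domain, away from the mutation, and suffices for recovery. It would be easy to conclude that Gag binding is unharmed and that CHMP4 explains the inhibition.

What the analogy cannot tell us is that I212D really does eliminate detectable nucleocapsid binding in Bro1-V. To see this, add Gag lacking p6, which wild type recovers and the mutant does not. Include Gag lacking nucleocapsid to examine the other contact. Then state that inhibition may require CHMP4 binding, nucleocapsid binding or both.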